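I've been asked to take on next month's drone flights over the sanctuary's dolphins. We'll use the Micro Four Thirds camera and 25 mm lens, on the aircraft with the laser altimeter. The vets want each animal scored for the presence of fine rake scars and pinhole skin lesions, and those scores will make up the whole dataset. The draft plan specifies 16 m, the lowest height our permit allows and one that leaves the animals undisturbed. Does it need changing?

I would question 16 m if I were converting pixels into body lengths. With this camera and lens, laser-scaled lengths of straight, stationary dolphins are more repeatable from 40–50 m.

But the vets only need to see whether small marks are there. Nothing gets scaled by flight height, so length precision has no bearing on their scores. What matters is detail, and climbing to 45 m would leave me only about a third as many pixels across each lesion. The low height is permitted and doesn't bother the dolphins, so I'll fly at 16 m as drafted.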